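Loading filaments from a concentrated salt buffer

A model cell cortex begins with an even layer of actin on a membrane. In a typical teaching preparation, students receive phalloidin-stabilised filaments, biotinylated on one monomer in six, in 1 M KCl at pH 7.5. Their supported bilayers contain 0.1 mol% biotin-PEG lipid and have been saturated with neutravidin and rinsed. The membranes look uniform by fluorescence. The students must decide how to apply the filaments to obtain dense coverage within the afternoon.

A hasty verdict that this buffer is too salty would be wrong and would cost a needless buffer exchange. High salt impairs loading on avidin, whose positive charge normally draws negative actin close enough for biotin to bind. These membranes carry neutravidin, which does not depend on that attraction and captures filaments at 1 M KCl in about ten minutes. The supplied buffer is therefore suitable.

Pipette the filaments with a cut tip to give 10–100 nM actin, and allow ten minutes for attachment. Repeat until the density is constant, which generally takes two to five rounds. Wash with five to ten chamber volumes of the same buffer.

Well-attached filaments form immobile lines under TIRF, and widefield illumination exposes any that swing from a single point. Surplus filaments above a dense layer indicate saturation. As in any tethering experiment, include a chamber with biotin-blocked linker, since coverage alone cannot establish specificity, and make sure the layer persists in the final imaging buffer.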